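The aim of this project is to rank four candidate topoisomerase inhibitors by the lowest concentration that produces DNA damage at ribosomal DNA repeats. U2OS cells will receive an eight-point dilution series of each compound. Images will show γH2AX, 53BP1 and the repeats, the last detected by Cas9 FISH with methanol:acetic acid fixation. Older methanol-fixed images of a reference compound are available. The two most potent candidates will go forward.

A γH2AX focus can be counted only if the histone is still present when the antibody arrives. Methanol:acetic acid extracts histones, removing most foci after heavy damage and almost all after mild damage. Fixing that way first would inflate the lowest active concentrations and could scramble the ranking, while faint surviving 53BP1 foci made the slides look sound. Staining completed beforehand withstands the acid.

**Preparation.** Cells will be fixed in prechilled 100% methanol for 5 minutes at −20°C, washed in PBS and blocked in 1% BSA. Primary antibodies will be applied overnight at 4°C, then Alexa Fluor 488 and 555 secondaries for one hour at room temperature. Only afterward will cells enter fresh, cold 1:1 methanol:acetic acid for 20 minutes at −20°C. Three PBS washes will precede nickase binding, helicase unwinding and hybridization at 37°C. We will omit formaldehyde, which is not needed and probably restricts Cas9 access.

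**Validation.** Supporting evidence is limited and laboratories disagree. For each antibody, we will therefore compare methanol alone, acid before staining and acid after staining, using 0, 1, 10 and 100 μM etoposide for two hours. Screening will begin only if acid after staining reproduces the methanol-only response, particularly at 1 μM, and counts hold after complete FISH. H2B must track the DNA stain, since diffuse peripheral signal would suggest extraction.

**Measurement.** Assuming counts carry over, we will begin with 50 cells per condition per replicate and revise using the observed variance. Segmentation thresholds will come from fully processed samples, where signal-to-background may be up to about threefold lower.

**Ranking.** For each compound, we will find the lowest concentration at which repeat-associated γH2AX foci exceed vehicle consistently across replicates. The reference compound will be rerun alongside. Its older images will be excluded, because acid treatment can lower measured colocalization without any biological change.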